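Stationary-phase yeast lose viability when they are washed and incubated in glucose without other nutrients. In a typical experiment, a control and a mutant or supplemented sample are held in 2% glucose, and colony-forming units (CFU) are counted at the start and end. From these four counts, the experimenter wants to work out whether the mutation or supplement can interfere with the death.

The counts give survival, S = final CFU / initial CFU, and protection, P = log10(S_test) − log10(S_control). The control term flattens near 10 mM glucose, but nothing forces the test term to flatten with it. If test survival keeps falling, P shrinks while control killing looks unchanged. By 2% (110 mM), about three logs can vanish. Below the plateau, however, there is less death to prevent.

It follows that you should titrate the control, screen at the lowest fully lethal dose, and compare P there with P at 110 mM before calling anything inactive.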